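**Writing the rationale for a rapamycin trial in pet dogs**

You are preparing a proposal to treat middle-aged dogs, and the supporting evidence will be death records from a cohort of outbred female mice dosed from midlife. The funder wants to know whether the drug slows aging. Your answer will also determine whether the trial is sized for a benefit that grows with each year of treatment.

Most people would fit Gompertz curves and cite a significantly flatter slope. That label may not survive another cohort. In diverse female mice, rapamycin can nearly double mortality doubling time in one cohort without significantly changing it in another kept differently, while cutting hazard by about a quarter in both.

Seek independent cohorts, align their starting ages, and compare slope and baseline effects directly. Claim slower aging only for mouse conditions where the flattening recurs, since dogs need their own evidence. With one cohort, justify the trial by survival curves and the hazard ratio, and size it without assuming a growing benefit.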